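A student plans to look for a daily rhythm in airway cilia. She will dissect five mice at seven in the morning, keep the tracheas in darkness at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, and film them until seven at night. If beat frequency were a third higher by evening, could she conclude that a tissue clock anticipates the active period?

In this design, the hour of the day and the age of the preparation advance together. When two variables are locked in step, a trend cannot be assigned to either. Any acceleration that follows isolation would therefore look like an evening peak, and she could not claim a clock.

Indeed, her result is the ordinary one for this bath. It sustains mouse tracheal beating for twelve hours with no added calcium, magnesium or buffer, while frequency rises by about a third. Without glucose, frequency falls. The cause of the rise is unknown, so a clock is neither shown nor excluded.

She should keep the recipe but start a second set of tracheas at seven in the evening, comparing the sets at equal hours after dissection. Drift should follow time in the bath, whereas a rhythm should shift with time of day.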